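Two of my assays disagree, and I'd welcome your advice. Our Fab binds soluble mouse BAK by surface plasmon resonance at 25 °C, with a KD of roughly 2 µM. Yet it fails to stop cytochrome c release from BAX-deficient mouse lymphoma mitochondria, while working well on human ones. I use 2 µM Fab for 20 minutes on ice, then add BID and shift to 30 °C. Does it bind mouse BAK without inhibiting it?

You cannot tell yet, because the Fab may never have occupied BAK in those tubes. The sensor measured binding at 25 °C, whereas your mitochondria had to bind it on ice. A slow ortholog, perhaps one whose loop seldom uncovers the epitope, can remain free until BID activates it irreversibly.

The essential change is to pre-incubate at 30 °C before adding BID. Try 30 minutes, comparing warm and iced samples from both species. Confirm binding by native gel shift, and include warmed controls lacking BID, with and without Fab, since heat itself can activate BAK.

Expect that protection may be partial. With Fab in excess, equilibrium occupancy is C/(C + KD), or about half at your dose. Reaching 95% of that takes 3/(kon × C + koff). Your sensor constants only approximate membrane binding and do not transfer to ice, so lengthen the warm incubation until the shift stops growing, and then raise the Fab concentration.

If protection follows binding, report that the Fab inhibits mouse BAK after pre-incubation at 30 °C.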